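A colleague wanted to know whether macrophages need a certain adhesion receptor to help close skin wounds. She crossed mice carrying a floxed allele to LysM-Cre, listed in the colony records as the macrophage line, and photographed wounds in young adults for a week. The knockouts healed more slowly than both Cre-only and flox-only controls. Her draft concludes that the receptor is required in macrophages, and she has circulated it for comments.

Most people would first strengthen this result by adding animals or confirming deletion in sorted macrophages. Neither step shows which other cells lost the gene, and the genetic controls are silent on that too. LysM-Cre is also active in neutrophils and many monocytes, both of which enter fresh wounds. Before naming a cell type, she should count what the driver reaches in this tissue.

1. Cross LysM-Cre to a Cre-dependent nuclear reporter, since nuclei are easier to count than tangled cell outlines.
2. Match the experiment's age, housing and wound site, and collect tissue across the same week. Counts from blood or intact skin may not apply to a wound.
3. Image sections spanning the whole wound. Classify cells by markers and morphology with the reporter channel hidden, using F4/80 to help identify macrophages and Ly6G for neutrophils.
4. Reveal the reporter. For each cell type, calculate coverage by dividing its labeled cells by all its cells.
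5. Calculate specificity by dividing labeled macrophages by all labeled cells. Coverage can be excellent while specificity is poor.
6. Put every substantially labeled population into the conclusion. If the counts bear it out, she should write, "The receptor is required in LysM-Cre-targeted cells, which in these wounds include macrophages, monocytes and neutrophils."
7. To narrow that statement, repeat the deletion with drivers that separate these populations, checking each in the same way. Slow healing that persists when the other cells are spared would support a macrophage requirement.

Labeling makes neutrophils candidates without showing that they cause the delay. If she is content to claim a general myeloid requirement, she can skip separating the subtypes. The macrophage claim needs the additional work.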